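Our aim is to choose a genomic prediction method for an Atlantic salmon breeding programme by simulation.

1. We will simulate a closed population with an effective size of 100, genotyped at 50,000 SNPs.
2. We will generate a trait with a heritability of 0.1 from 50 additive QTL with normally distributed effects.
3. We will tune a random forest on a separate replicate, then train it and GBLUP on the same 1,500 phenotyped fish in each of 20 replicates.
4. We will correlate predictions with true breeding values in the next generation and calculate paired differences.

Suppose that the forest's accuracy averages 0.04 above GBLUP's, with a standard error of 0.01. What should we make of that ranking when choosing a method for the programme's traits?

Fifty QTL with normally distributed effects will not behave like fifty equal contributors. Each adds variance according to its squared effect and its allele frequency, so I would expect the largest ten to carry roughly two thirds of the total, or more if drift has left others rare or fixed. With a heritability of 0.1 and 1,500 fish, the small ones will be nearly invisible. The forest is therefore being tested largely on finding a handful of regions, which an effective size of 100 should leave well tagged by 50,000 SNPs.

That suits a method that splits on the most informative markers. GBLUP assumes the same effect variance for every marker, so it shrinks those few regions as hard as the empty ones. If the same heritability were spread over thousands of loci, the forest would have little to single out, and I would expect its lead to narrow or reverse.

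I see little reason to doubt the difference itself. It is four standard errors from zero, and pairing removes much of the luck of individual replicates. Tuning on a separate replicate rules out leakage from the test data, while scoring against true breeding values in the next generation gives no credit for memorizing noise. Nor can the forest be winning by capturing epistasis, because none was simulated.

However, all twenty replicates come from one recipe, so the standard error says nothing about whether that recipe resembles salmon. Some disease resistance traits may depend heavily on a major locus, whereas growth is likely to be highly polygenic. Even for a sparse trait, an additive model that allows a few large effects might match or beat the forest, and the outline does not include one.

I would read the result as good evidence that the forest beats GBLUP for this sparse architecture, and I am fairly confident that it cannot settle the programme's choice. Before choosing, I would repeat the comparison from 50 to several thousand QTL at the heritabilities of the real traits, retuning each time and including a variable selection model such as BayesB.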